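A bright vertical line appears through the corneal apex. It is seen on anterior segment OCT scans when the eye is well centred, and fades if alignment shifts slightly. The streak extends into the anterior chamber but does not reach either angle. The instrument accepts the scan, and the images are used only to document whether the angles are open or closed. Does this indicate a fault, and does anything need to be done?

No, this is a normal reflection artefact, and nothing needs to be done. At the corneal apex, the beam meets the tear film at right angles, so a strong reflection returns straight into the instrument and briefly saturates the detector. That signal is spread along the depth of the scan, producing a bright vertical line. A slight shift sends the reflection away from the detector, which is why the line fades.

It is actually a sign of good centration, and many operators use it to confirm alignment. Since it doesn't reach either angle, it has no effect on judging whether they are open or closed. Keep the scans, and don't decentre the eye to remove it.

For your purpose, what matters is that the scleral spur and peripheral iris are visible on both sides, the lids are clear without pressure on the globe, and the room is consistently dark, since light can open an angle that would otherwise be closed.

If you later use these images for central corneal thickness or chamber depth, check that the automatic outline hasn't been pulled out of place by the streak. A service call would be warranted only if lines began to persist regardless of alignment, or image quality deteriorated.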